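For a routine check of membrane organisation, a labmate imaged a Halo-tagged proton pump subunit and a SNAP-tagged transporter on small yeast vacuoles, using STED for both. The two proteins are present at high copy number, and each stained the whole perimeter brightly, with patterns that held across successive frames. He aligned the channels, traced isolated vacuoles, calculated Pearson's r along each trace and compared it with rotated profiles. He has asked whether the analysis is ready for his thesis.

The analysis is sound. Correlating two STED channels becomes unreliable when a scarce partner yields only scattered detections, whose randomness weakens r. That would call for Halo and STED on the membrane marker, with the partner recorded as confocal GFP.

His two proteins are abundant and stain the entire perimeter with stable patterns, so that concern does not apply. He should retain the tags and the finer resolution, and report the distribution of r with the rotated controls and channel intensities. No further imaging is needed for this question.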